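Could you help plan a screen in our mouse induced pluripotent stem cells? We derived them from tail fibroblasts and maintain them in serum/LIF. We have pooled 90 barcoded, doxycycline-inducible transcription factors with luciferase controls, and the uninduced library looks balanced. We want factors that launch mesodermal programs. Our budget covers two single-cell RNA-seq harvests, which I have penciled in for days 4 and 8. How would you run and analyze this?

In mouse embryonic stem cells in this medium, potent factors remodel expression within 12–24 hours, after which their cells become scarce through slower division and increased death. Your cells may well behave similarly, so days 4 and 8 risk missing the strongest candidates.

1. Move the main harvest to about 24 hours. Relative abundance declines roughly as exp(−Δr × t), with Δr the net growth deficit. If a factor costs one doubling per day, half its share remains on day 1, but only a sixteenth on day 4.

2. Confirm that timing before sequencing, because its support comes from a single cell background. Induce a few known strong and weak factors separately. Assess markers, cell numbers, and death at 12, 24, 48, and 72 hours, and adopt the first time with a clear response.

3. Spend the second harvest near 72 hours to find slower factors. You could deplete SSEA-1-positive cells then, but that remedy is unproven here, so retain unsorted controls.

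4. Remove the 90 factors' own genes, so that overexpression alone cannot create a hit, and compute about 50 principal components. Find each cell's distance d from the luciferase centroid. Convert it to (d − mean)/SD using the luciferase cells' distances, and test each factor against luciferase by Mann–Whitney at adjusted P < 0.01.

5. Rerun the scoring with pluripotency and lineage gene sets. Distance has no direction, so verify that pluripotency genes fall and mesodermal genes rise.

6. List cell numbers with all scores, since a detectable barcode may still have too few cells to test. Keep early hits that later disappear, and retest them individually.

7. Assess commitment separately by withdrawing doxycycline after one or three days and profiling on day 7. The early screen will show programs beginning, so do not expect mature mesodermal cells.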